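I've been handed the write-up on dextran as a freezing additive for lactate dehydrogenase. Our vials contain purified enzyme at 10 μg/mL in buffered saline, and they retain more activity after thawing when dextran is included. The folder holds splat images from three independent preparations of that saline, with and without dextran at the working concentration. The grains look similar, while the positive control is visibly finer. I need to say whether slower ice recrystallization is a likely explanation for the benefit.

My first question is whether the wafers represent what we freeze. A negative result in buffer can mislead when the real sample is a cell suspension, because an additive may inhibit recrystallization only once cells are there. For such a sample I would want additive plus cells against cells alone, alongside the buffer pair.

These vials hold a trace of purified protein in saline. There are no cells to change how dextran behaves, so the ordinary comparison is appropriate and I can use the images I have.

I'll confirm that the wafers were annealed at the same temperature for the same time. Then I'll average the ten largest crystals in each field to get G and calculate G(dextran)/G(saline) for each preparation, with an uncertainty based on the three independent replicates. The fine grains in the positive control tell me that the assay could detect an inhibitor.

If the ratio sits close to one, I'll report no detectable inhibition at our working concentration, call that mechanism unlikely, and suggest looking at stabilization of the protein itself.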